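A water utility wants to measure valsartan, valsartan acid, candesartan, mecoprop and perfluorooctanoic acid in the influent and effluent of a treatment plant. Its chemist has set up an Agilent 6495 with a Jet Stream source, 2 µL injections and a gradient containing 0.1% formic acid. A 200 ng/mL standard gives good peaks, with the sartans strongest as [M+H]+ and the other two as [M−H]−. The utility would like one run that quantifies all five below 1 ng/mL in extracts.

Start by replacing the formic acid with 1 mM ammonium fluoride, then verify the gain for each compound.

**1. Why make that change when the sartans are measured as protonated ions?**

A preference for positive mode does not mean that acid gives the strongest signal. With this source, fluoride can increase most sartan responses about tenfold, so allowing for just two- or threefold undersells it. Mecoprop and perfluorooctanoic acid should differ by only around a third. The sartans therefore determine the additive, while the other acids share the run in negative mode. Support for the tenfold figure is limited to one source design, the cause is unconfirmed, and individual sartans may benefit less.

**2. How should the chemist verify the improvement?**

The standard should first be diluted to 5–10 ng/mL. After a tenfold gain, 200 ng/mL would respond as 2,000 ng/mL does now, and any saturation would shrink the apparent difference. The chemist should test both polarities and inject replicates with each additive, flushing the system thoroughly in between. Broad acquisition windows prevent peaks from being missed when the pH changes. The gain is the average area with fluoride divided by the average area with formic acid. Serial dilutions then show where the weaker transition has a signal-to-noise ratio of 10. A few tenths of a nanogram per milliliter is a reasonable goal for the sartans.

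**3. What remains to be done for real wastewater?**

Matrix effects need their own check. The chemist can load samples at neutral pH onto a mixed-mode weak anion exchanger, rinse away neutrals and bases with methanol, and recover the acids with ammoniated methanol. For influent and effluent separately, 100 × (spiked extract area − unspiked extract area) / solvent standard area should ideally fall within 80–120%. Labeled surrogates remain necessary, since valsartan acid can lose about a third of its response in raw wastewater even after cleanup.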